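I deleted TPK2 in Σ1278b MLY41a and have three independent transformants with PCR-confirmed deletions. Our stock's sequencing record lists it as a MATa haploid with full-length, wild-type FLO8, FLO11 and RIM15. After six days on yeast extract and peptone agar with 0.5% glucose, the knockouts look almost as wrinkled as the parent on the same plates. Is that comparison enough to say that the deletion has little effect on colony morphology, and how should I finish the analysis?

Yes, the ordinary comparison with the parent is the right one here.

It becomes misleading when the parent carries a mutation that interacts with the deletion. In this lineage, that happens with MLY40α, whose RIM15 nonsense allele, 1216G>T, has little visible effect alone but makes tpk2Δ and mga1Δ colonies much smoother. You used MLY41a, and your own stock's record shows intact RIM15. That cause is absent, so there is no allele to repair and no reason to dissect tetrads. Your strains are also all MATa haploids, so the mild tendency of MATα colonies to be less elaborate does not enter into it.

You can finish in the usual way.

1. Keep all three transformants in the analysis. Their agreement guards against an incidental change acquired during one transformation.
2. Photograph several colonies of each, along with the parent, on day six. Use the same lighting and choose similarly spaced colonies, because crowding affects development.
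3. Code the images and have a colleague score them against a fixed scale running from smooth to highly structured.
4. Repeat the plating on another day with the same recipe, again putting parent and mutants together.
5. Show the scores and their median for each transformant and the parent. Colonies of one transformant are repeated observations of that strain, and the scale is ordinal, so avoid expressing the difference as a percentage.

If blind scoring agrees with your impression, report that deleting TPK2 has little or no detectable effect on colony morphology in MLY41a under these conditions. That is the expected outcome with functional Rim15. It does not conflict with the role of Tpk2 in filamentous growth, since a requirement for filamentation does not reliably predict smooth colonies. State the strain, medium and scoring day, and keep the conclusion to the trait you measured.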